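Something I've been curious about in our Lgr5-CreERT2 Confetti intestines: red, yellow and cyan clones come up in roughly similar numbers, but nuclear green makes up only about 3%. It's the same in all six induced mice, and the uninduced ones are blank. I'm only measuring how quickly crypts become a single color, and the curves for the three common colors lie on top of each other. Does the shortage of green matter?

No, it doesn't matter for your measurement. Nuclear GFP is well known to be underrepresented in Confetti, often at just a few percent. The four outcomes depend on different Cre excision and inversion events, which aren't equally likely, so the shortage arises at labeling and doesn't imply that green cells compete poorly. Your consistent ratios, blank controls and overlapping curves are what a healthy experiment looks like.

A few choices will keep the analysis simple:

- Pool red, yellow and cyan for the main curve. Green can go in too, but it's too rare to merit its own fit.
- Keep counting green and unlabeled cells when deciding whether a crypt is mixed. Score at the base and ignore Paneth cells, which live for weeks and can linger after the stem cells have become one color.
- If you correct for two independent clones sharing a color in one crypt, use your observed frequencies instead of 25% each.

Report the color frequencies in your methods and carry on as you are.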